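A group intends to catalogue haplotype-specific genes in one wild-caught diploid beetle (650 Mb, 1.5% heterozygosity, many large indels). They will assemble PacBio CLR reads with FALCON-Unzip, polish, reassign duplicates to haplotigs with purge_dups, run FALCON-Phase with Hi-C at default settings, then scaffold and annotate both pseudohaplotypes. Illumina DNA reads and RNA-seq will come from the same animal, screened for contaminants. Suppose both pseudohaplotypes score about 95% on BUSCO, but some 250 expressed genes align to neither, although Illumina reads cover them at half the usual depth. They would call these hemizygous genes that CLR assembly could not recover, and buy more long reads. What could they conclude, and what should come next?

A failed alignment shows that a gene is missing from the two final pseudohaplotype files. The group wants it to show that CLR assembly never recovered the gene, which assumes that everything assembled survives into one of those files.

Half-depth Illumina coverage does support one copy per diploid genome. Using the same animal rules out differences between individuals, and expression together with contaminant screening makes foreign DNA an unlikely general explanation. Some genes could be sex-linked if the beetle is the heterogametic sex, but that would not explain their absence. Residual CLR errors should mostly disrupt reading frames without preventing alignment altogether. The BUSCO scores offer little reassurance, because conserved genes are usually on both haplotypes and would survive the loss of either copy.

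The weak point lies between assembly and phasing. At 1.5% heterozygosity with many large indels, FALCON-Unzip can emit both versions of a region as primary contigs. Then purge_dups moves one into the haplotig set, along with any genes unique to it. FALCON-Phase builds its outputs from the primary contigs and those haplotigs it can place against them. Reassigned haplotigs that lack the expected association with a primary, or align poorly because of large indels, can be left out. Both outputs then carry the primary's sequence at that locus, and a gene unique to the other haplotype appears in neither. This would give exactly the supposed result, and more reads sent through the same pipeline could be lost in the same way.

So far, they could conclude only that these are probably hemizygous genes absent from the final files. Before buying anything, they should align the 250 transcripts to the polished, unpurged primary contigs and haplotigs, and follow the hits through purging and placement. Genes found there were assembled successfully, so the remedy is to repair the haplotig placement or include the unplaced haplotigs in the catalogue. Only if a substantial share is absent from that earliest assembly, and poorly covered by the existing long reads, should they pay for more sequencing.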